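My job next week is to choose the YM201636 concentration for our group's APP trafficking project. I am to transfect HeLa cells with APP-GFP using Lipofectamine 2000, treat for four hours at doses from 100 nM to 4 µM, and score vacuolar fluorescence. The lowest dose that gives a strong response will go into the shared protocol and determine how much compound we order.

Everyone will inherit this number, so it needs to reflect dissolved drug. Simply dosing the transfection wells would leave that in doubt. The informal experience with YM201636 is that it drops out of solution easily around transfection reagents, and I have no grounds for exempting ours or my lower doses.

Would the cells warn me? Not reliably. Even 100 nM gives mild vacuolar APP-GFP accumulation in four hours, and that is one fortieth of my top dose. Every well could respond while my concentration axis was badly wrong.

I'll use the procedure that works in transfected HeLa cells, which is at least three washes with complete medium before the drug goes on. Vehicle wells will get the same washes, and I'll make the dilution series in fresh medium kept away from the transfection mix.

Before scoring, I'll examine each dose for precipitate, with a mock-transfected vehicle well as my reference for reagent particles. I'll choose the working concentration from wells without drug precipitate and write the washes into the shared protocol beside it.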